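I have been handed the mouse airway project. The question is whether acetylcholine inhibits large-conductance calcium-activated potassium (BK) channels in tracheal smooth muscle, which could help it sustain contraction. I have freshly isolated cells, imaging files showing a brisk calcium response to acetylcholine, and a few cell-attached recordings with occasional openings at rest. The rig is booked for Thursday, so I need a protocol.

My first thought is to record before and after acetylcholine. But its calcium rise would push BK channels open while any inhibition pushed them shut, and I have hardly any resting activity to lose. A flat result would settle nothing.

Could I chelate the calcium? That would leave fewer openings and might disable calcium-dependent signaling, although I am only inferring that risk. I should hold calcium high instead, so that acetylcholine cannot raise it further.

I will seal in saline containing 1.8 mM CaCl2, hold the pipette at 0 mV, and add 1 µM ionomycin. Once activity levels off, I will add acetylcholine with ionomycin still present. I will try five minutes per period, extending until successive segments agree. With NPo as the mean number of open channels, inhibition is 1 − NPo(both drugs)/NPo(ionomycin).

Support for this approach comes from one agonist in another muscle, so I must image my cells to confirm that calcium climbs no higher. I also need vehicle controls for rundown and unitary amplitudes to flag voltage shifts. Any inhibition I find will describe high-calcium conditions, leaving its physiological size open.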